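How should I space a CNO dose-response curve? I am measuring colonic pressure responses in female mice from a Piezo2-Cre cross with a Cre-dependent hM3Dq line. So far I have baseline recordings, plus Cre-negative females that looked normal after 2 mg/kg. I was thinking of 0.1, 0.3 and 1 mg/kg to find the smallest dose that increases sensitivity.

Don't run that curve. Females expressing hM3Dq across the Piezo2 lineage develop labored breathing above roughly 0.01 mg/kg and die at ordinary doses. Intrathecal dosing causes dyspnea too. Your Cre-negative controls lack the receptor, so they cannot establish safety.

Instead, inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colon wall of Piezo2-Cre mice without the hM3Dq allele, confining expression to colonic afferents. Wait two months, then give 2 mg/kg intraperitoneally while monitoring respiration. Run males alongside as positive controls, because females may show no hypersensitivity even with confirmed expression.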